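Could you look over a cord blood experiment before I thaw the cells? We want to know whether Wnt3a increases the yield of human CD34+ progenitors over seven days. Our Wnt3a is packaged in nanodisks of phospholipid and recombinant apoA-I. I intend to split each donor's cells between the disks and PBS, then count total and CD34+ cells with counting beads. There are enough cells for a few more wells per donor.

Spend those wells on empty disks, prepared alongside the loaded ones from the same materials and added at the same dose. In six-day mouse LSK cultures, empty preparations raise total and absolute LSK counts despite causing no measurable β-catenin rise at 24 hours. A PBS comparison alone could therefore credit Wnt3a with the carrier's growth.

That effect isn't established for human cells, so check it in yours. Carry all three arms through day seven, and compare total and absolute CD34+ counts between empty disks and PBS. Then measure Wnt3a's contribution, donor by donor, against the empty disks.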